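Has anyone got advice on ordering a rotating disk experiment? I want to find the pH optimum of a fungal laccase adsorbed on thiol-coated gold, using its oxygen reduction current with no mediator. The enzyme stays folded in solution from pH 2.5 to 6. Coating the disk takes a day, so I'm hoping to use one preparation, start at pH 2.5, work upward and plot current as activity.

Put pH 2.5 last, and test whether the film recovers before you rely on reusing it. Your current requires direct electron transfer from the gold, which a folded enzyme in solution doesn't guarantee. Another copper protein, AcoP, retains its fold at pH 2.8 but loses most of its direct signal on graphite at pH 3.5 or lower. That loss seems to outlast a return to pH 4.8, although the evidence amounts to anecdote. Whether your laccase does this on coated gold is an open question, and rotating the electrode doesn't remove the possibility.

1. Choose a mild starting buffer, perhaps pH 5, and confirm that the catalytic wave is stable. Hold rotation speed, oxygen supply and temperature constant.
2. Move to a target pH and record the wave, taking the acidic buffers in descending order.
3. After each one, return to the starting buffer and rescan over time. Catalytic current normally varies with pH, so recovery must be judged back under the original conditions.
4. Run a control disk with the same transfers and spinning time, always in the starting buffer. It tells you how much current you would have lost anyway.
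5. If the test disk comes back to the same fraction of its initial current as the control, keep using it. Apply this check to the upper end of your range as well.
6. If it stays below the control, coat a fresh disk for each pH and move down in small steps to find where the wave remains steady.

Repeat the check if you change the thiol, because the usable range belongs to the protein and surface together. Also, a vanished current alone cannot show that the enzyme is inactive.

Plot only the range with stable signals. If the current is still rising at its acidic edge, report that the optimum was not located.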